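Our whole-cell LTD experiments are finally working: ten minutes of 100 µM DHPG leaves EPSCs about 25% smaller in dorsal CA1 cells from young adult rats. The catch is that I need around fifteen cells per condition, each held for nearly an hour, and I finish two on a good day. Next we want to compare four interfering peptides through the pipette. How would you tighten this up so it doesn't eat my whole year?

I'd first try to enlarge the effect with more DHPG, because the number of cells needed falls with the square of the effect. Going from 25% to 35% depression would take fifteen cells to about eight, provided the scatter stays similar. In adult dorsal CA1, 100 µM (RS)-DHPG gives only about half-maximal LTD, so pilot ten minutes of 300 µM and 1 mM in field recordings, halving these for (S)-DHPG. Selectivity that high is uncertain, so confirm that fibre volleys hold and that combined mGlu1 and mGlu5 antagonists prevent the depression. Failing that, try two or three applications, separated by ten to fifteen minutes of washout. Then check the best protocol in a few cells. Keep it only if the saving outweighs the cells lost to stronger treatment or longer recordings, bearing in mind that stronger induction could mask a partial block. Give this two weeks at most.

Next, screen before you compare. Run all four peptides against one shared, interleaved control, blinded, with about six cells per peptide and twelve controls. That will only reveal large effects, but lets you take the best one or two into a fresh, properly powered comparison with their scrambled versions. Ranking four partial blockers would take far more than fifteen cells each.

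To get more from each day, have the next slice equilibrating and abandon poor cells within ten minutes, using preset criteria such as series resistance above 25 MΩ. Allow about twenty minutes for peptide diffusion, using the last five to ten as baseline if stable. Record from break-in, since a peptide that depresses EPSCs itself may be occluding LTD. Use single-use aliquots, and fill the tip with peptide-free internal if sealing suffers.

If the pilot doesn't help, keep your working protocol. Even five full groups come to 75 cells, or 38 good days, so budget three to four months. Cell-permeable versions in parallel field recordings could be faster, but you lose postsynaptic specificity and would need to confirm hits by patching.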